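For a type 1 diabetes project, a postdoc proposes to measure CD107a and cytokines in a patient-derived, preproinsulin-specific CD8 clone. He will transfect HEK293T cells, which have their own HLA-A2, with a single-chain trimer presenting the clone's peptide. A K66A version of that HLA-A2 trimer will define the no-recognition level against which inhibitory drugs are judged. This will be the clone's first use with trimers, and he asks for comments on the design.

Whether an HLA-A2 mutation prevents activation depends on the T-cell receptor reading it. K66A silences many receptors but still stimulates a hepatitis B-specific line, so his proposed floor could contain a real response. V152E silences that line and another of unrelated specificity, and he should try it first.

That silencing is known on CHO cells. It is not established for his clone, or for a cognate V152E trimer beside wild-type nonstimulatory HLA-A2, so the test belongs in his HEK293T cells. D227K/T228A would be a poor alternative, because abundant nonstimulatory HLA-A2 lets that CD8-binding mutant activate the hepatitis B line.

He should transiently express wild-type and V152E preproinsulin trimers and match their surface HLA-A2, allowing for the endogenous staining. After three hours with the clone, wild type should raise CD107a, IFN-γ and TNF, while V152E should look like untransfected cells. If it does not, he should screen other helix substitutions. The drug work should start once a mutant passes and stays silent in stable clones.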